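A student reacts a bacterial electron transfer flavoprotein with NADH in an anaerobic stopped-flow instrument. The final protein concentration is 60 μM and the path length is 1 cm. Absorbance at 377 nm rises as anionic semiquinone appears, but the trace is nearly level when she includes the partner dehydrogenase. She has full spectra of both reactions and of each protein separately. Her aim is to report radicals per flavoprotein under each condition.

**Question 1. Why might fitting her reference spectra give the wrong answer?**

The fit can account for hydroquinone formation and NADH consumption, which both offset the rise. However, it assumes that bound and free semiquinone look alike. A partner can reduce the radical's absorbance while increasing its amount, making stimulation look like suppression. The error is ΔA/(Δε × path length). For a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a loss of just 0.036 would hide 6 μM, or 0.1 radical per protein.

**Question 2. How can she find out whether binding changes the spectrum?**

She should add dithionite to anaerobic flavoprotein until the 377 nm peak reaches its maximum, then mix in the partner at the reaction concentrations without extra reductant. She compares this spectrum with the dilution-corrected sum of the components and follows the change by stopped flow. A rapid decrease suggests binding, provided that the partner is not reduced and electron paramagnetic resonance (EPR) shows no radical loss. The effect is documented for just one pair, where it may not explain all the masking. Agreement between mixed and summed spectra across the relevant redox states would justify her ordinary fit.

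**Question 3. How should she obtain and check the yields she reports?**

She should rely on EPR of matched frozen endpoints with and without the partner. To calibrate, she plots double integrals of 5–80 μM semiquinone standards against concentration, keeping conditions identical and nonsaturating for all samples. Incompletely converted standards call for an independent spin standard. She also measures resting protein and rejects signals much narrower than 13–15 G. Dividing each radical concentration by 60 μM gives the yield, though no formation rate.

The hydroquinone–NAD⁺ charge-transfer band near 650 nm offers a check. Radical concentration should equal 2 × fractional decay × 60 μM, provided that every protein initially forms the complex, each decay produces two semiquinones, and no additional acceptor takes electrons.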